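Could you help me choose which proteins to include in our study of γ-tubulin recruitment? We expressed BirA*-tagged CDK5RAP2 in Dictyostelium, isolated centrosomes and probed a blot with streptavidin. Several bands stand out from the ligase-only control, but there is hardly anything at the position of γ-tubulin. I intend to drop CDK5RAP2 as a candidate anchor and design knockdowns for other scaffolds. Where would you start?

Keep CDK5RAP2 for now. Labeling depends on how readily a protein accepts biotin, and Dictyostelium γ-tubulin accepts little even when it carries the ligase itself. Before designing knockdowns, make γ-tubulin the bait. Run it beside your ligase-only control and identify bands with antibodies. Expect a faint fusion, little or no labeled endogenous γ-tubulin, and strongly labeled CDK5RAP2. The evidence for this is qualitative, so confirm it in your cells. That pattern would point to a poor substrate lying near CDK5RAP2, and a knockdown could then test recruitment.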